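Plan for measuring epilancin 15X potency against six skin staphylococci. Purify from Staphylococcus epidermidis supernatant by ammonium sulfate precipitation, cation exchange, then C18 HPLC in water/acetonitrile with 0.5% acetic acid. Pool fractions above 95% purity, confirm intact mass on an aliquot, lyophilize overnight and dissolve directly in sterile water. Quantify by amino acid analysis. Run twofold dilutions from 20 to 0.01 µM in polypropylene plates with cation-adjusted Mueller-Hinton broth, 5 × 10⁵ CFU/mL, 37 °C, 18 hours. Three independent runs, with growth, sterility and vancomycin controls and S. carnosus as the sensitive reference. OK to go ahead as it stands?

A clear well only tells me that growth stopped, so I should consider whether anything travelling with the peptide could be responsible. The acid comes to mind first, since I dissolve the dried material without a buffer exchange. But acetic acid is volatile, and what survives lyophilization will mostly be acetate paired with the basic residues. Even ten equivalents would put just 0.2 mM in my top well, far too little to acidify the broth appreciably or inhibit staphylococci. Acetonitrile leaves under vacuum, and ammonium sulfate and elution salt wash through the C18 column.

The producer itself deserves more thought, because S. epidermidis secretes phenol-soluble modulins and sometimes additional bacteriocins. A passenger would have to follow epilancin through both charge and hydrophobicity separations. At under 5%, a similarly sized contaminant would reach roughly 1 µM in the top well, below where modulins generally inhibit bacteria, and only tens of nanomolar near a submicromolar endpoint. A substantial species hidden beneath the main peak should appear in the mass spectrum.

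Could I instead lose peptide and mistake that for resistance? Cationic peptides stick to surfaces, but polypropylene already limits this, and mildly acidic purification suits a lantibiotic whose dehydro residues are more vulnerable to base. Calcium and magnesium may weaken membrane binding somewhat, though that is part of potency in a standard medium. A seriously inactive preparation would reveal itself against S. carnosus.

That leaves the concentration. Lanthionines and dehydrated residues do not return as their parent amino acids after hydrolysis, but amino acid analysis can rest on unmodified residues such as leucine and phenylalanine, and it ignores counterion and water weight. Its error should be small beside a twofold dilution step, while my roughly two-thousandfold range gives the six strains ample room to differ.

I am confident that none of these is likely to shift an MIC beyond ordinary assay variation. I will run the plan as written.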